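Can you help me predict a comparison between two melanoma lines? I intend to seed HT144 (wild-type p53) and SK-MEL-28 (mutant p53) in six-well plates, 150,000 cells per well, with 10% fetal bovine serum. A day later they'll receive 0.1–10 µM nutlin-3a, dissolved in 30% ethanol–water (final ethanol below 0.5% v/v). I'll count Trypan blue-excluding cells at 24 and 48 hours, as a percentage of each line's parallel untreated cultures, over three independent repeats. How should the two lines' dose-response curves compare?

We can start with what nutlin-3a needs from a cell. It displaces p53 from MDM2, so the classic response relies on functional p53 and a working route through p21 to arrest. SK-MEL-28 lacks the first requirement, since stabilising mutant p53 does not restore its normal transcriptional activity.

Does HT144 have what we need? Wild-type melanoma cells can have faulty damage signalling or a weak apoptotic response. However, nutlin acts directly on MDM2, bypassing upstream sensors such as ATM, and our counts register arrest as well as death. If untreated cells double roughly once or twice in 48 hours, prompt and complete arrest alone would give about 25–50% of control. Weak apoptosis would therefore limit the depth of the curve without erasing it.

Next we have the ethanol, which the untreated cultures don't receive. To create or conceal the expected gap, it would have to cut counts by tens of percent, mainly in one line. Below 0.5%, effects on established tumour lines over two days are usually slight, with substantial toxicity generally needing a percent or more. A well matched to the highest ethanol concentration would document this, but I wouldn't expect it to alter the comparison.

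So we should draw HT144 falling with dose and lying clearly below SK-MEL-28, with a wider gap at 48 hours than at 24 as the untreated cells pull ahead. As rough estimates, HT144 should show little change at 0.1 µM, a clear decline through the low micromolar range, and half of control or less at 10 µM by 48 hours. SK-MEL-28 should stay near 100%, perhaps dipping modestly at the top dose. Much of the HT144 decline will probably reflect reduced proliferation, so we may see few blue cells even where the viable count is well down.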